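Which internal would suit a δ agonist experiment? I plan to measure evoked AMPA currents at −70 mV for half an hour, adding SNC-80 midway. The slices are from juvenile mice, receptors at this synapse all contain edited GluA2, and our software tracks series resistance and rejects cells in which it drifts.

Best answer: Changing access could imitate a drug effect, but your rejection rule covers that.

Long recordings also dilute soluble regulators, which can produce a drug's effect ahead of time and so hide it. In CA1, polyamine loss can enlarge EPSCs and obscure δ enhancement, hence the advice to include 100 µM spermine there and, because labs disagree, to check its effect.

For this to happen, the receptors must be appreciably blocked by polyamines to begin with. Those containing edited GluA2 aren't, and you have no other kind. Use a standard internal, such as (in mM) 105 Cs-gluconate, 30 CsCl, 10 HEPES, 8 NaCl, 0.2 EGTA, 4 Mg-ATP, 0.3 Na-GTP and 7 disodium phosphocreatine, at pH 7.4.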